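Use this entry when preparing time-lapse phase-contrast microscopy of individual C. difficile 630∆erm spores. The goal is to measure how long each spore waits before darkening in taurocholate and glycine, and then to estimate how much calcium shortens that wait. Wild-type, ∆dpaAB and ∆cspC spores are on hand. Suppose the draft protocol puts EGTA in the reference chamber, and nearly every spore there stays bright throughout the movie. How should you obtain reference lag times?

**Likely cause.** The reference medium is inhibiting the spores. In HEPES/NaCl, this background germinates with taurocholate and glycine without added calcium, even without its calcium dipicolinate store, but just 2–10 µM EGTA inhibits it. Chelation disrupts every process using trace calcium. Lag times measured against that chamber would mix relief of inhibition with stimulation by a co-germinant.

**What to do.**

1. Replace the reference medium with ordinary 50 mM HEPES and 100 mM NaCl, pH 7.5, containing 0.2% taurocholate and 50 mM glycine. Image at 37°C and name this condition "no added calcium."
2. Use store-free ∆dpaAB spores, since wild-type spores release calcium that stimulates their neighbors. Allow for the mutant's slower germination, and do not reduce the glycine.
3. Check one batch in the old and new media with identical germinants. Germination only in ordinary buffer means the depletion treatment created the negative.
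4. Include nongerminating ∆cspC spores. In a companion OD600 assay they account for settling, which matters because ∆dpaAB spores lose only 10–15% in an hour. Confirm weak responses with a SleC cleavage blot.
5. Examine depletion separately. Find the lowest EGTA dose that largely blocks germination, then compare no addition, EGTA, equimolar CaCl2, and both. At 5 µM, expect partial rescue and no extra stimulation from calcium alone.
6. Measure the effect of added calcium on lag time against the unchelated reference.

**Is this certain to fix the movie?** You can count on germination without added calcium, and on inhibition by EGTA, for this background in vitro under the conditions above. If your imaging calls for a different buffer or amino acid, the block is not established there, and step 3 will tell you whether EGTA is responsible. Start with the listed medium, and report how much added calcium shifts lag times relative to no added calcium.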